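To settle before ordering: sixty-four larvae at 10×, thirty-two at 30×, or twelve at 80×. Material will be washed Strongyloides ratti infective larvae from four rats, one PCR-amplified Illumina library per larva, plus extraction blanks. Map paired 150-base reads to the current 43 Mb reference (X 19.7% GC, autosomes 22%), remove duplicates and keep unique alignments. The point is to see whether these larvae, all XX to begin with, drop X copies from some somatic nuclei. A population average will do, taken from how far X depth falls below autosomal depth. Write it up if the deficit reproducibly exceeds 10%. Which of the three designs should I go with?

Each larva supplies very little DNA, and any missing X copies are diluted by nuclei that retain both. Washing removes much of the host and bacterial material, and what remains should mostly cost reads rather than map uniquely to the worm. Males would lower X depth, but these larvae all start as XX.

Where else could X fragments disappear? They must pass through PCR, which tends to under-recover very AT-rich sequence. The X averages 19.7% GC against 22% for the autosomes, in a range where recovery can fall steeply. That small difference could plausibly produce a deficit near your threshold with no chromosome loss at all, though findings on this effect differ from lab to lab. It would also recur across larvae and rats, so reproducibility would not expose it. Blanks contain no worm genome to reveal the bias, and removing duplicates cannot restore fragments that were never sequenced.

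The surviving reads then face the unique-alignment filter. If the X is more repetitive, it loses more reads there, lowering its apparent depth again.

Would deeper sequencing help? At 10×, each larva yields about 1.4 million read pairs, so counting error across whole chromosomes is far below 10%, even after substantial duplicate removal. At 80× you would measure the same bias more precisely, while resequencing a small pool of molecules. A population average gains more from additional larvae.

What separates the explanations is that true loss lowers X depth relative to autosomal sequence of the same composition. With means only 2.3 points apart, there should be plenty of overlapping sequence to compare, and this requires no extra libraries.

Order sixty-four at 10×, sixteen per rat, but define the deficit within each library using uniquely mappable X and autosomal windows matched for GC at about fragment length. If that deficit exceeds 10% across the four rats, write it up as X under-representation consistent with somatic loss. If it vanishes on matching, treat the raw shortfall as technical.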